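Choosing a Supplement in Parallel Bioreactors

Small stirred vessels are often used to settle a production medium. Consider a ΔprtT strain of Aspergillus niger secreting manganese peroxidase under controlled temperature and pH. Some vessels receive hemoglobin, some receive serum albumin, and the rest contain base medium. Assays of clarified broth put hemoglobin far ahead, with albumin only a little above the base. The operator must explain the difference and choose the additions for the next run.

A quick report would credit the gap between hemoglobin and albumin to heme, and might prescribe a hemin feed that achieves nothing. The error lies in treating proteins as interchangeable. Albumin gives only a small part of hemoglobin's benefit and can depress activity at high doses. Soy protein and skim milk can give the whole benefit without heme, even in a host lacking prtT. Tight process control cannot make up for leaving them out.

1. Autoclave 50 g/L stocks of soy protein and skim milk for 15 minutes. Sterilize hemoglobin by filtration, since autoclaving it can cost half the titre or more. Dissolve hemin just before use.
2. Assign replicate vessels to 5 g/L soy, 7.5 g/L milk, hemoglobin, hemin, protein plus hemin, and base medium. Give all of them 5 g/L casamino acids to help rule out simple nutrition.
3. Cover several doses over successive runs, and sample daily for four days. Base activity may already be falling while supplemented activity climbs.
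4. Subtract blanks and calculate F = (test protein − base)/(hemoglobin − base) at equal culture ages and protein doses. If F approaches or exceeds one, added heme is dispensable. Give heme supply priority only if hemin improves activity, alone or with protein.
5. Optimize from 25 °C and an initial pH of 4.5. The flask setting of 200 rpm does not translate directly to an impeller, so establish agitation separately.
6. If protein succeeds, work on proteolysis and secretion while retaining the supplement. Disrupting vsm1 may add a modest gain. Whether added protein diverts residual proteases is unproven, and can be tested by following enzyme survival in cell-free spent broth with and without protein or inhibitors.

Experience differs among laboratories, and this guidance comes from flask culture of one strain background, so verify it in the vessels. Soy and milk also complicate purification and cannot serve in a chemically defined medium.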